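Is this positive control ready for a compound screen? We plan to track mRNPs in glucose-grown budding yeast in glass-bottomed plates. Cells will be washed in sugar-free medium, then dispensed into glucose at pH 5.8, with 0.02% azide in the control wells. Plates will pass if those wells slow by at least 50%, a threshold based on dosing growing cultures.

Your threshold comes from cells with one history and will judge cells with another. Earlier conditions often linger in living material. Freeze tests on cereal leaves, for example, predict hardiness better after weeks of frost than just after hardening, possibly because frost changes their membranes.

Your relevant history is the wash, and you risk rejecting good plates. Azide slows mRNPs by about 60% when added directly, but only about 30% after washing. A difference in cytosolic acidification may be responsible.

Before screening, run both deliveries side by side, with untreated and washed-then-refed wells, reading at 30 minutes. Set the threshold from the route that the screen will use, and keep its wash count and timing fixed.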